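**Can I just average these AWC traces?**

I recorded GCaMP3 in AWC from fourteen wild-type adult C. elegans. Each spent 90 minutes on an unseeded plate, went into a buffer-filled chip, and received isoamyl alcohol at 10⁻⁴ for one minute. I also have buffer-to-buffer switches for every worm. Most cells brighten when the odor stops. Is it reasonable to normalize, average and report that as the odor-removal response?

**Best answer**

Yes. The detail I looked for was your 90 minutes on an unseeded plate. Wild-type adults picked straight off a lawn can give an essentially flat average after a one-minute pulse, because being fed effectively switches this response off. Your worms had already gone without food, so that problem does not arise, and the ordinary analysis is right.

Take F₀ from the same baseline window in every recording and calculate ΔF/F₀ = (F − F₀)/F₀. Align the traces to odor removal, plot their mean, and show each worm's peak beside it. Process the buffer switches identically, since even noise has a positive maximum and AWC can be active spontaneously. If the rise after odor exceeds the rise after buffer, report it as the removal response.

In your methods, give the full time off food, including the minutes in the chip. Labs have had mixed results on how much feeding matters, so check fed and starved worms side by side if you ever want to extend your claim to fed animals. Your present data can be analyzed as they are.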